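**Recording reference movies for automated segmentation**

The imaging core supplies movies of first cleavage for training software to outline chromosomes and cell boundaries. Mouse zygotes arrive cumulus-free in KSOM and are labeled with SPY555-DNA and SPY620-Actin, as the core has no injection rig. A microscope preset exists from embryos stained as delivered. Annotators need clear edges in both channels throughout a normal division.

1. Remove the zona pellucida in acid Tyrode's, watching continuously and collecting embryos as it vanishes. Although the zona is porous, removal reportedly improves labeling substantially, whereas more dye or light can upset mitosis.
2. Rinse at once through several KSOM drops to stop acid exposure. Handle softly, since bare zygotes are delicate.
3. Label in 500 µL KSOM with SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000) for 1.5 hours at 37°C in humidified 5% CO₂. Omit oil, which reportedly improves consistency.
4. Wash and load the chamber using both dyes at 1:1,500, then add mineral oil to limit evaporation.
5. Build a new preset on zona-free zygotes, allowing for chromosome condensation. The existing one may clip edges and deliver needless light.
6. On first use, image intact siblings at the same unsaturated settings and take the background-subtracted intensity ratio per channel. The benefit is one group's unquantified finding, limited to mouse zygotes.
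7. Check timing and cleavage against unstained embryos of both preparations, because reference movies must show undamaged divisions.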